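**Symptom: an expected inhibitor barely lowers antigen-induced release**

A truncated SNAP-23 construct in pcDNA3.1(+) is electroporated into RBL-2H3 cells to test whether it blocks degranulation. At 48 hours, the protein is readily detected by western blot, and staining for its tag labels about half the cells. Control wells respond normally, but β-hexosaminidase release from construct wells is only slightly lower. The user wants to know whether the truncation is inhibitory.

**Likely cause:** Unlabeled cells are secreting normally. Even a complete block in the expressing half would only halve the well's response, and a partial block is easily missed.

**Remedy:** Use the vector's neomycin-resistance cassette for a 24-hour selection. This can raise the expressing share to almost 90% without making a stable line.

1. Scale up the electroporation at least twofold, since you may lose around half the cells.
2. Culture without G418 for the first day.
3. Expose both construct and empty-vector cultures to 0.6 mg/ml G418 between 24 and 48 hours.
4. Wash off the dead cells, seed the same number of viable cells per well, and sensitize with IgE.
5. Determine supernatant/(supernatant + lysate) activity with and without antigen.

**Verification:** This shortcut rests on one cell line and dose, so confirm enrichment with an EGFP resistance plasmid. Selected controls should retain their antigen response, with spontaneous release typically under 3%.

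**If the problem persists:** Titrate G418 over the same interval if purity is low. Before declaring the truncation inactive, confirm that the assay detects a known regulator, such as the enhancer Munc13-4.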